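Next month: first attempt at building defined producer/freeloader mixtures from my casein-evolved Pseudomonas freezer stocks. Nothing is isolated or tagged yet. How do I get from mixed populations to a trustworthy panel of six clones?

Isolate widely, narrow down by phenotype and sequence, and tag last. I'd aim for three producer/freeloader pairs, each from a different population, and allow six to eight weeks.

- Streak frozen scrapes directly onto LB and pick about 48 colonies per population, covering all morphologies.
- Screen on skim milk and 0.1% adenosine minimal agar beside the ancestor and a lasR mutant, assuming yours is P. aeruginosa. Typical freeloaders are negative on both.
- Check apparent producers too, since rpoS mutants pass both tests but freeload on a secreted aminopeptidase. In PAO1, they barely grow in 24 hours on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Validate this test in other strains.
- Streak about 12 candidates to single colonies twice, retest, and freeze immediately in 20% glycerol.
- Confirm with azocasein and growth in 1% caseinate. Producers must grow well alone. Freeloaders should grow poorly alone but well on casamino acids.
- Sequence the candidates and ancestor at 30 to 50 times coverage, checking lasR and rpoS and avoiding mutators and mixed stocks.
- Compete each pair in triplicate, starting washed cells at OD600 0.02 with 10% freeloaders. Plate at zero and 48 hours, and keep pairs where the freeloader gains on casein but much less on casamino acids.

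Milk halos distinguish lasR freeloaders from producers, and patching onto acetylglutamate distinguishes rpoS ones, so your first mixtures need no tags. For larger experiments, add mini-Tn7 fluorescent markers and swap colours to check their cost. If evolved producers resist invasion, try the ancestor as the common producer.

Always measure starting ratios by plating, because lysis and clumping make OD misleading, and start each experiment from the freezer, since producers readily generate new lasR mutants.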